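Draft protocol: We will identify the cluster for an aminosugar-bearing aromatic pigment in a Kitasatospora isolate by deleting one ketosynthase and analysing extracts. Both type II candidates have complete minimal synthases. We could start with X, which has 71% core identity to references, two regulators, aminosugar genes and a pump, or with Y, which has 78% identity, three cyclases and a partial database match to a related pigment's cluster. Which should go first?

Comments: The argument for Y depends on likeness among genes found throughout this pathway family. That probably reflects common origin more than common product, so a producer can have poorer scores throughout its core and no hit to a related compound. Evidence from other labs is mixed, and for this genus and sugar it is a suspicion to test. X, however, could explain the decoration as well as the backbone. Deleting Y risks an unchanged extract, easily misread as redundancy. I suggest this order:

1. Search the genome by tblastn with characterised enzymes for this aminosugar, looking for a complete set beside a glycosyltransferase.
2. If only X has them, provisionally assign it the entire pigment. Give Y no backbone role unless a missing function or an experiment requires it.
3. Compare transcripts of both clusters in pigmented and unpigmented cultures.
4. If X follows production, delete its ketosynthase first, and accept the assignment only if the pigment is lost and complementation recovers it.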